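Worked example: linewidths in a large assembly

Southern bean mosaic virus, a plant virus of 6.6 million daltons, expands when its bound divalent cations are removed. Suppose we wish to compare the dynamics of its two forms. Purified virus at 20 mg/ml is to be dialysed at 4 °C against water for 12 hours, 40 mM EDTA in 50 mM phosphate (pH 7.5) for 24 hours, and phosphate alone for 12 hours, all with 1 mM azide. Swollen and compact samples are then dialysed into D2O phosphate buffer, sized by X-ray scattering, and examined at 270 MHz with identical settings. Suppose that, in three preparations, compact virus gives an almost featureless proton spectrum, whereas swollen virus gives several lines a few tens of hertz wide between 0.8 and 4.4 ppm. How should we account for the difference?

I start with how slowly this particle tumbles. A radius of about 15 nm gives a rotational correlation time of roughly a few microseconds, so protons fixed within it should have lines many kilohertz wide. That explains the featureless compact spectrum. Swelling slows tumbling further, so lines a few tens of hertz wide must come from something moving independently, on roughly a nanosecond timescale.

Could that something be free in solution? Only the swollen sample has met EDTA, so I cannot assume that impurities cancel between the two. But it is then dialysed against phosphate and again into D2O buffer, which should remove most EDTA and any small peptides or nucleotides. Residual EDTA and its metal complexes would give a few signals between about 2.5 and 3.7 ppm, and could not explain methyl resonances near 0.8 ppm. Small free molecules would also generally give lines only a few hertz wide.

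I also wonder about larger fragments or released coat protein, which dialysis would retain and X-ray scattering could miss as a minor fraction. Folded subunits should give a crowded envelope, including aromatic signals, rather than several aliphatic lines. Cleaved flexible peptides would be a better mimic, but they would have to be produced in quantity, detach from the particle and survive dialysis in all three preparations. That seems unlikely for purified virus kept cold with azide. Pelleting the virus and examining the supernatant would check it directly.

Provided the scattering shows the expected expanded particles, I would attribute the difference to increased local mobility. Removing the cations loosens contacts within the virion, freeing some protein side chains or segments to move rapidly while still attached. The shifts fit aliphatic side-chain and alpha protons. They do not identify the segments or imply that the whole shell is flexible, and integration against a standard would estimate how much of the protein is mobile.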